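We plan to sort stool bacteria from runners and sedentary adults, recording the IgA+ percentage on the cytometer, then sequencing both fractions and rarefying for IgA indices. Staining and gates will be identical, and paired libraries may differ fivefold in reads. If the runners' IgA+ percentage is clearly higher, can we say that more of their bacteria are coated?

Unevenly measured pairs catch my eye, because a derived score can follow the amount of material as well as the biology. A lysosomal dye's total glow in tumour spheroids, for instance, tracks living bulk when one might expect it to track stress. Likewise, raw depth imbalance can shift IgA indices despite rarefaction, which is why it is recorded, tested and used as a covariate when comparing them.

To mislead you, though, it must lie upstream of the number behind your claim. Your percentage is counted on the cytometer before any library exists. The indices may well be affected, but that count cannot be. Compare the percentages as usual and, if they differ as you suppose, report a larger coated share in runners.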